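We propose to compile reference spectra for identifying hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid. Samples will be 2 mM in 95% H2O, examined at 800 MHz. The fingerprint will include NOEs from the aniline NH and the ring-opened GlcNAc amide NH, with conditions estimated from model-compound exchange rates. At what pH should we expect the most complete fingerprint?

**Review.** The estimate treats model compounds as stand-ins for a different structure. Wherever that is done, the forecast reproduces the models' properties and misses what is distinctive in the target. The redox sensor roGFP is an example: fusing it to an enzyme can shift its midpoint potential, possibly by strain, so the free sensor's value biases the calculated potentials.

Here the models will predict pH 7.5 to 8, and loss of the amide above 9. That would build an unnecessarily weak fingerprint into the reference collection.

The authors should instead expect an optimum near the reported pH 9.4, although buffer and temperature may move it. The likely reason is that aniline protonation persists into mild alkali while this amide exchanges unexpectedly slowly. Please add a 1D series from pH 6 to about 10, closely sampled above 8.5, and select the pH by the weaker NH. Include proton and carbon assignments at both that pH and pH 6, to establish whether the fingerprint also represents the near-neutral conformation.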